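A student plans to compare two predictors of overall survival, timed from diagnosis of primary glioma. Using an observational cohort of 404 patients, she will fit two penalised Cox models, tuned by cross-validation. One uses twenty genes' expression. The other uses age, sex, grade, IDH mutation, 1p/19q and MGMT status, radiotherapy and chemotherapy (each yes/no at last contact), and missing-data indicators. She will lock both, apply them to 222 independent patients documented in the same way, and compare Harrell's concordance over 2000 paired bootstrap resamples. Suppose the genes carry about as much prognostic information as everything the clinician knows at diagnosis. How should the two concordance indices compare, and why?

If the two sets of predictors carry equal information, I would expect similar concordance unless one model gets help from elsewhere. Both are penalised, modest in size and locked before testing, so neither has an obvious fitting advantage.

What makes me pause is treatment recorded at last contact. A patient must live long enough to become a yes, so an untreated status can partly encode early death. The validation cohort was documented in the same way, which means that this leak would survive both external testing and bootstrapping.

How much could it add? In high-grade glioma, radiotherapy and chemotherapy usually begin within about six weeks of surgery, while survival typically runs to a year or more. Suppose, roughly, that 3 to 5% of patients die before they can start. They might account for a tenth of comparable pairs, but most will be older patients with IDH-wild-type glioblastoma, whom the model already ranks as high risk. Improving accuracy on those pairs from 0.85 to 0.95 would add about 0.01 overall, and even that is generous because many long survivors with indolent tumours are also untreated. Delayed treatment in lower-grade disease allows more immortal time, but it often signals progression, which pulls the association the other way. With 222 patients, I would roughly expect a paired interval extending 0.03 to 0.04 on either side of the difference, comfortably more than the likely gain.

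So I expect the two indices to be close, with a bootstrap interval for their difference that includes zero, because both models largely capture the same biology of grade, IDH and 1p/19q status. Treatment coding may tilt the estimate slightly towards the clinical model, but is unlikely to create a clear winner. She should report no detectable difference rather than proven equivalence, and omit the two treatment terms from any version presented as usable at diagnosis.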